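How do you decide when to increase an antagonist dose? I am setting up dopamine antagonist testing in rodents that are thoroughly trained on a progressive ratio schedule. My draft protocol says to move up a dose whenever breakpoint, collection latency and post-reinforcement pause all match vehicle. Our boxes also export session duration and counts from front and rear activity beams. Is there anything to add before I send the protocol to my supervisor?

Add an activity check before any increase. All three of your criteria come from a well-learned routine, including the two usually called motor controls. They can all stay normal at an exposure that already reduces spontaneous movement, potentially by a quarter or so. Your rule would call that dose inactive.

Write down separate expectations for task performance and activity. Then calculate breaks per minute for each beam, because session length depends on when the animal quits. Compare front and rear rates separately with vehicle sessions run for that particular drug.

If the rates drop while breakpoint holds, record the dose as active and try a longer interval between injection and testing before giving more. A compound that enters the brain slowly may need that time to affect responding.

The evidence here is narrow, and the idea that training protects responding remains unproven. Check the pattern in your setup with another antagonist at the same receptor. Remember too that an animal can move less because of effects outside the brain.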